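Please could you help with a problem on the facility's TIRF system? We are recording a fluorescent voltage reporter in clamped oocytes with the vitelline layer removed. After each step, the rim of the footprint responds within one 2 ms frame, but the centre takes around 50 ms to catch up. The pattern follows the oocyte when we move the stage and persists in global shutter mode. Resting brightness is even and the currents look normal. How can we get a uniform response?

The most promising fix is to hold the oocyte off the glass with a thin, conductive polymer cushion. Your pattern strongly suggests that the central membrane charges slowly through the thin, resistive layer of saline beneath it, while the rim has direct access to the bath. The currents look normal because most of the membrane is well clamped, and your checks already argue against the optics and camera.

Coat clean coverslips for 30 minutes with polyethylenimine (molecular weight about 750,000) at about 8.6 mg/mL in ND96 with 20 mM HEPES, pH 7.4. Rinse extensively with saline and keep them wet. Despite its positive charge, it maintains a saline-filled gap within TIRF range, whereas BSA adds only a few nanometres. Record soon after settling, and ease the electrodes back so that they don't press the cell down. The delay scales roughly with footprint area, so halving the diameter should cut it about fourfold. Expect some loss of brightness as the gap widens.

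To confirm the cause, plot rise time in concentric rings for a few oocytes on coated and bare glass, ideally with the fast voltage dye di-8-ANEPPS. The central lag should shrink, though perhaps not to one frame. Increasing clamp gain won't help, as the resistance is local to the footprint.

If a lag remains, take kinetics only from the rim, or image the free surface by epifluorescence. For steady-state measurements, use steps of at least 300 ms, with as long to recover, and check that the centre and rim reach the same plateau.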